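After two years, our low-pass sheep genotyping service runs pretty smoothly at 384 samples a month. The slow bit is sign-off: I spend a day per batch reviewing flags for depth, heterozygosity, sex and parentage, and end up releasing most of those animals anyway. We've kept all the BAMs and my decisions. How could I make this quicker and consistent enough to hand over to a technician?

I'd use your past decisions to build rules that sort animals into release, repeat and refer, so that you see only the exceptions. Since you release most flagged animals, the current limits are probably too tight or ignore depth.

1. Put the metrics, flags and decisions in one table, with breed, tissue, plate position and any later outcome. Reruns and corrected pedigrees are especially valuable because they show whether a decision was right. Recompute from the BAMs wherever the pipeline has changed.
2. Find which flags you nearly always override, and write down why. Those reasons become your first rules.
3. Set the depth floor by downsampling 30 to 50 of your best BAMs to, say, 0.1×, 0.25× and 0.5×. Impute and see where accuracy becomes unacceptable, ideally against chip genotypes, keeping those animals out of the reference panel.
4. Judge heterozygosity against animals of similar depth and breed, since crossbreds run higher. Let a contamination estimate decide whether high values need re-extraction.
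5. Call sex from both X and Y depth. If ewes are often flagged, reset the cutoffs from your own known-sex clusters, since on Oar_v4.0 normal ewes can fall below the usual X/autosome cutoff of 0.8. Check parentage with a likelihood method suited to low coverage. Separate insufficient data from a confident conflict, and automatically search for alternative parents.
6. Tune on the first 18 months and test on the last six, examining every animal the rules release that you held back.
7. Give the technician a one-page procedure with worked examples. Passes are released, low depth gets more sequencing, contamination gets re-extraction, and identity conflicts get a records check before coming to you.

Run two or three batches independently in parallel and resolve disagreements before handing over. Afterwards, audit about 5% of releases and log a reason code for every override. If too much still reaches you, tackle the commonest code first.

Include a plate map of flags in each report, because a rotated plate or shifted column can explain dozens at once.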